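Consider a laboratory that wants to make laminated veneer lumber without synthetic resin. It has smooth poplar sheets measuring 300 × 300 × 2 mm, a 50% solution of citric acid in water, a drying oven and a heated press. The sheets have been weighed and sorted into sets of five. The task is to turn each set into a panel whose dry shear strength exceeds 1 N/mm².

Coat only one face at each joint, and press it against bare wood. Spray 134 g/m² of solution, here 12.1 g, onto the tops of the lower four sheets. Dry for six hours at 60 °C, stack with parallel grain under the untreated fifth sheet, and press at 180 °C for 20 minutes in stages peaking at 3 MPa. Coating both faces, although customary with many glues, risks severe delamination. The evidence is qualitative and the cause unsettled, so compare both arrangements on your own veneer.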